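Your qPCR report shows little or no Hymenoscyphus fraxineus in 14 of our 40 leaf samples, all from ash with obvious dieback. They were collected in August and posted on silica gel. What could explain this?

Most likely those leaves carried little fungus, which doesn't rule out ash dieback. Crown damage reflects earlier years' infections, while leaves are infected afresh, and patchily, each summer. Poor drying or PCR inhibition could also cause low readings.

Ask us to check plant DNA and spiked controls for those 14.

- If both amplify normally, sampling is the likely explanation, especially if you picked green regrowth.
- If the spike is delayed, suspect inhibitors. Retesting at a tenfold dilution or after cleanup usually helps.
- If only the plant control is weak, DNA was degraded or poorly extracted, so extraction needs repeating.

If doubt remains, send browned leaf stalks or wood from the edges of fresh shoot lesions, three to five pieces per tree, on ten times their weight of silica gel.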